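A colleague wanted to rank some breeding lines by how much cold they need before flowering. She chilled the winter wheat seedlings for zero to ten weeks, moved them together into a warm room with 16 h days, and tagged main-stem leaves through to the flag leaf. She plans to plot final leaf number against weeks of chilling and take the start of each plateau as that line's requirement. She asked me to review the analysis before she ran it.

Her analysis is appropriate. Leaf counts become misleading in timothy, where cold can greatly advance heading, or be required for it, with little change in final leaf number. For that grass I would ask for heading records and tiller types at a stated photoperiod. For another forage grass I would want the counts validated against heading first.

These plants are winter wheat. In winter cereals, chilling brings forward the point at which the apex stops initiating leaves and begins forming an ear. Final leaf number therefore falls until vernalization is saturated, and the plateau measures just what she wants. She also followed each main stem to its flag leaf, so her totals are complete.

I told her to go ahead. She should plot the mean count and its uncertainty for each line and duration, find the shortest treatment beyond which the count stops falling, and rank the lines on that value. Any line still declining at ten weeks should be reported as not saturated within the tested range. Her methods should give temperatures and daylength as usual.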